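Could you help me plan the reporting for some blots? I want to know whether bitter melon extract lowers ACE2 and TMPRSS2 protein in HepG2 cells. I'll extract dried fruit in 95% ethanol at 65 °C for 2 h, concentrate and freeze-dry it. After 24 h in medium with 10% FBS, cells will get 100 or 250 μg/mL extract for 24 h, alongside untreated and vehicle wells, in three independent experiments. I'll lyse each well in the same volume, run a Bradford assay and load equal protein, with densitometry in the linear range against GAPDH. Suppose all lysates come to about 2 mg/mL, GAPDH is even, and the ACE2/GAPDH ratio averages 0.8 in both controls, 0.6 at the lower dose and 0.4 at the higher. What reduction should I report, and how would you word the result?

I start with the arithmetic: 0.6 against 0.8 is a 25% fall, and 0.4 against 0.8 is a 50% fall. The untreated and vehicle wells agree, so the solvent isn't contributing noticeably.

My main question is whether the extract is simply killing cells, since equal loading and even GAPDH could conceal that. But every well is lysed in the same volume, so the Bradford result also measures how much material remains. Losing half the cells would give about 1 mg/mL, and all the lysates are near 2. HepG2 cells double roughly every one to two days, so even complete growth arrest for 24 hours should leave roughly 30 to 50% less protein. Neither appears. Milder stress remains possible, but there is no sign of toxicity large enough to explain a halving of ACE2.

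Could something else prop up the Bradford reading? Assuming 200 μL of lysate, I have about 400 μg of protein. Two millilitres of the higher dose contains 500 μg of extract, and even if a few percent survived ordinary rinsing, that would be only 10 to 20 μg, much of it weakly reactive. Substantial false protein would also make the treated lanes underloaded and GAPDH fainter, which they aren't.

I would report the reductions as calculated: "Treatment of HepG2 cells with bitter melon ethanolic extract for 24 h reduced ACE2 protein, normalised to GAPDH, by approximately 25% at 100 μg/mL and 50% at 250 μg/mL relative to vehicle (three independent experiments). Total protein recovery and GAPDH were similar across conditions." I would add the spread across experiments and avoid claiming a particular mechanism. These numbers cover ACE2 only, so TMPRSS2 needs its own ratios before it joins that sentence.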